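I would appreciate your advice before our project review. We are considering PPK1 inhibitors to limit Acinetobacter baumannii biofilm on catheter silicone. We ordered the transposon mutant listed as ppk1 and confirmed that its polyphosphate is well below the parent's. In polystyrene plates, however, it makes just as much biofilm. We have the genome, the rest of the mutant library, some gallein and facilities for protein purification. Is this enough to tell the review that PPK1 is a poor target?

Not yet. A. baumannii can carry two PPK1s. Losing PPK1B lowers polyphosphate but spares biofilm, while losing the less active PPK1A reduces biofilm with little effect on polyphosphate. You may have disrupted the copy that does not matter for your endpoint. The first two steps below count most.

1. Search your genome by protein similarity, since gene names can hide paralogs. Include PPK2, and determine which gene carries your insertion.

2. Obtain a mutant of every copy, and measure polyphosphate and biofilm separately. Keep those with normal polyphosphate, because neither abundance nor enzyme activity identifies the relevant isoform. If no single mutant affects biofilm, test a combined mutant for redundancy.

3. Match phase variant and passage history. Use translucent cells for biofilm, and opaque cells if you add motility. Compare fresh and passaged cultures, as passage can shift the result.

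4. Verify that gallein inhibits each purified isoform. Run dose-response and growth curves around 100 micromolar, and choose a dose that leaves growth intact. Give the parent and every mutant either vehicle or inhibitor.

5. Fit a two-way ANOVA, biofilm = genotype + treatment + genotype × treatment, with Tukey comparisons. The relevant mutant should look like the treated parent and show no further reduction with gallein. Make sure the assay could have detected a lower value. A mutant that still responds points to another target, possibly the remaining paralog.

6. Confirm by complementation or an independent allele. Report each isoform and endpoint separately, since a copy dispensable for biofilm may still affect harm to a host. Reject the family only after covering every copy.

The evidence for this split rests on transposon mutants of one strain, the mechanism is unknown, and other labs' results are mixed, so check that it holds in yours. Efficacy on catheter silicone will need its own test.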